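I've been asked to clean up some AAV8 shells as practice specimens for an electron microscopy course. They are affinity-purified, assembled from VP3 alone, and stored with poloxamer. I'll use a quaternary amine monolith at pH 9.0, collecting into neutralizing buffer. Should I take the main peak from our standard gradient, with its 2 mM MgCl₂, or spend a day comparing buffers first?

Alkaline damage is the obvious concern, but the fractions will be neutralized as they emerge.

More interesting is that I'd accept a peak as one kind of particle, when things that migrate together get counted together. Two plasmids of similar length can make a single gel band in just that way.

With ordinary AAV8, I'd act on this. Capsids that have pushed out their VP1 N-terminus survive CsCl banding, seem less potent, and mostly sit under the main peak without magnesium. They separate at 10 mM MgCl₂, and I couldn't count on 2 mM.

But that hidden population needs VP1, and these shells have none. VP3 lacks the VP1-unique region altogether, so there is no such form for extra magnesium to resolve. I'll run the standard gradient, collect the main peak and make the grids.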